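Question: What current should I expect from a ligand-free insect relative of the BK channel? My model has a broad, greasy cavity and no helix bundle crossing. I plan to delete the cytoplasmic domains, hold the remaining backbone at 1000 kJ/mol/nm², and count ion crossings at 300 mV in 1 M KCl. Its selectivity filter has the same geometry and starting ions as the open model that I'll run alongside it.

Best answer: Many people would first ask whether a distorted filter will stop the current, but yours matches the open model's. The more consequential detail is that the structure stays tied to its starting coordinates throughout the measurement. Whenever a property depends on a small rearrangement, preventing that rearrangement gives you the property of the starting model, however long you run.

A broad hydrophobic cavity can stop ions by losing water, without ever pinching shut. In BK itself, this requires the inner helices to edge together and present their hydrophobic side chains to the pore. Your springs would oppose any such movement. I therefore suspect you'll get a wet cavity and a current near the open model's, and be tempted to conclude that this channel conducts without its ligand. Whether the insect protein really dries when free is something only a simulation of it can tell you.

Because a restrained backbone can make a non-conducting pore conduct, measure after letting go. Use the springs for about 50 ns to fill the cavity. Then remove all protein position restraints from both models and run at least 200 ns at zero voltage, continuing until cavity water, distances between opposite helices and side-chain orientations stop drifting. Check that any compaction is modest, repeats between runs, spares the open model and leaves the tetramer intact. Follow with five to ten unrestrained replicas of about 1 µs each under your planned voltage and salt. Call the relaxed pore non-conducting only if both water count and current fall well below the control's.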